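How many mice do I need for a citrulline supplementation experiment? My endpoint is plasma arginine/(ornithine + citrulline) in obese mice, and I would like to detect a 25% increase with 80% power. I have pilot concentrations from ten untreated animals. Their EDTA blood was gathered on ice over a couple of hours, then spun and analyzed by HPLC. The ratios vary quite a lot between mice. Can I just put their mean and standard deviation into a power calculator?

First get pilot values from blood that was centrifuged immediately, one tube at a time, with the plasma quick-frozen. A couple of hours on ice can take mouse arginine to less than 20 µM and ornithine to more than 150 µM, however good the bleed looked. The probable culprit is arginase, which shrinks your numerator while enlarging your denominator. A true ratio of about 0.5 to 0.8 can then read below 0.1. Tubes are affected unevenly, so both your mean and your standard deviation may be wrong, and no single multiplier will repair them.

Look through your current data mouse by mouse. Arginine is ordinarily the higher of the two. Very little arginine with abundant ornithine and an ordinary combined total points to conversion, although plausible numbers do not validate held blood.

For the new pilot, put the centrifuge where you bleed, and either stagger the animals or work with a partner. Draw into EDTA, spin straight away, take off the plasma, and quick-freeze it for storage at −80°C. Note each interval from draw to freezing. Ask the HPLC operator to remove protein promptly upon thawing, because separated plasma still contains arginase.

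This warning rests on early observations, and its dependence on strain or diet is unknown. If you cannot avoid a delay, split blood from several animals in each group and compare instant separation with your longest wait. The discrepancy must be small relative to your 25% target. Obese mice may also have liver injury, which raises plasma arginase, so matching the delays does not ensure matching errors. Alanine aminotransferase and arginase activity can flag that risk but cannot certify a sample.

Now do the calculation. For 80% power at a two-sided 5% level, you need approximately 16 × (SD/difference)² mice per group, where the difference is 0.25 times the new pilot mean. Use the same handling in the main experiment.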